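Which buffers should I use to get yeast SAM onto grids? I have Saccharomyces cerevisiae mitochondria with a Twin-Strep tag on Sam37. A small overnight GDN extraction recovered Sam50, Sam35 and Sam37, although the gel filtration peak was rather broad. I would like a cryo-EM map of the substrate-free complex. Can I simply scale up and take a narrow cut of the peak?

Run a blue-native gel first. SAM tends to form artificial, inverted pairs after extraction, which complicates any reading of its gate conformation. A narrow cut just throws that protein away. If you see pairs, use arginine from the very start, keeping everything cold.

Suspend membranes at about 10 mg/mL protein in 100 mM Tris-HCl, 150 mM NaCl, 10% glycerol, protease inhibitors and **200 mM arginine**, checking for pH 8.0 afterward. Add GDN last, to 2%, and mix overnight.

Clarify, bind to Strep-Tactin, and wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 0.02% GDN and **200 mM arginine**. Elute with that same buffer plus 2.5 mM desthiobiotin.

You can drop the arginine for gel filtration, using 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Concentrate to about 5–6 mg/mL.

Arginine probably loosens nonspecific contacts, but don't expect it to eliminate every dimer. Measure your gain by running the concentrate beside an untreated preparation on another blue-native gel, and make sure all three subunits still show by SDS-PAGE.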